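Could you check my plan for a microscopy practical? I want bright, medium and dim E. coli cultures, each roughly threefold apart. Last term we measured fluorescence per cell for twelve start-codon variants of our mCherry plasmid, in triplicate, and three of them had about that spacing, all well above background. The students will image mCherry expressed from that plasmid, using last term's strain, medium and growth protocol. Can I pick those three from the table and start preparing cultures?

Yes, use those three. A start-codon table becomes unreliable when you carry it from the gene that was measured to a different gene. A new coding region can alter mRNA folding or offer another place to initiate, and the codons may then change in both strength and order. That would call for randomizing the new gene's start and screening its output.

Your numbers, however, came from mCherry in the very plasmid and host the students will use. They are already measurements of your target, so a library would only repeat finished work.

1. Streak the three variants from your stocks and confirm them by sequencing.
2. Grow them by last term's protocol, alongside cells without mCherry, allowing the same time for the protein to mature.
3. Set the exposure so that the brightest culture does not saturate the camera, and hold it fixed.
4. Subtract the signal of the nonfluorescent cells and check the spacing in your usual rehearsal before class.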